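How can a capable enzyme look dead? Shorten one that depends on a partner, purify the two separately, and the mixture may do nothing. Make them together in the same cell and it works, probably because the partner stops it from aggregating. You could easily have blamed the missing segment.

Or take a variant of the blood protein alpha-1-antitrypsin, in which a fucose sugar favours capture of elastase. Shave the ends off the sugar chains and that benefit disappears, though the fucose stays. It probably acts through those ends. Each time, a convenient preparation has withdrawn support that the activity relied on.

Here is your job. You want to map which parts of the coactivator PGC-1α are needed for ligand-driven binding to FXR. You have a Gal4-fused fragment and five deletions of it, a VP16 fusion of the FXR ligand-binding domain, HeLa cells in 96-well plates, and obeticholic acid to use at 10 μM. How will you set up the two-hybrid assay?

Look at what this reconstruction leaves behind. When a protein normally works within a complex, the other members can hold it in a receptive form, and alone it may seem to bind nothing. FXR is our enzyme, and RXR its partner, as easily overlooked as those sugar ends. HeLa cells probably have too little to go round, so binding and nonbinding deletions could look equally blank. With the enzyme, the full-length control still works. Here, even your starting fragment may fail.

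So cotransfect RXR, although Gal4 is doing the DNA binding. Without it, even obeticholic acid can give no apparent PGC-1α recruitment. Begin with 50 ng UAS–firefly reporter, 1 ng Renilla, 5 ng of each fusion and about 5 ng unfused RXRα plasmid per well. Titrate RXR from zero using the undeleted fragment, choose the smallest amount giving clear, repeatable induction over vehicle, and use that amount for every deletion.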